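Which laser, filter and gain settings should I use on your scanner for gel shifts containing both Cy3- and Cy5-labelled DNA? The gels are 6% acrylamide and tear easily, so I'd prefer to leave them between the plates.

Use the 532 nm laser with an emission filter around 570 to 580 nm for Cy3, and the 633 or 635 nm laser with a filter around 670 nm for Cy5. The exact names depend on the model, but choose bandpass filters and scan the channels sequentially, since a long-pass filter on Cy3 can admit Cy5 signal.

If gain is set as photomultiplier voltage, start around 500 V in each channel, or otherwise at mid-range. Prescan at 200 µm, then adjust each channel until its brightest band, usually free probe, reaches about 70 to 80% of full scale. Use steps of 25 to 50 V because the response is steep. Take the final scan at 100 µm and keep the settings fixed between gels you want to compare. About 20 to 100 fmol of each probe per lane is a good starting load.

You can leave the gel between the plates if your model can focus above the bed or has a holder for them. Use low-fluorescence glass, as ordinary glass and many plastic cassettes raise the background, especially for Cy3. Set the focus to the gel, typically +3 mm for 3 mm plates, and clean the outer faces with water, ethanol and lint-free wipes. If the focus is fixed or the background stays high, remove one plate, cover the gel with plastic wrap and scan it gel side down, still supported by the other plate.

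On the first gel, include Cy3-only and Cy5-only lanes to measure crosstalk. Use Orange G or dye-free loading buffer, because bromophenol blue and xylene cyanol show up in the Cy5 channel. Quantify from the original 16-bit files as the fraction bound in each lane, bearing in mind that FRET can dim Cy3 if a complex brings the two dyes close together.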